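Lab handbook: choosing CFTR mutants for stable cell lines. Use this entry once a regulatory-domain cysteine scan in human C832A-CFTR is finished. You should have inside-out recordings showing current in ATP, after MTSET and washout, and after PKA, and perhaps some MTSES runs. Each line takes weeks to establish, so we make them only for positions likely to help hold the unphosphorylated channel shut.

Shortlisting every mutant with a lasting change could waste weeks on responses that C832A produces by itself.

1. **Record C832A alone under the scan's conditions.** Expect MTSET to double or triple its current, whether or not it is phosphorylated. Other groups' experience is mixed, so confirm the effects of both reagents on your rig.
2. **Leave MTSES out of the ranking.** Even 50 µM suppresses the parent severely and permanently, which makes normalization unreliable.
3. **Divide post-MTSET current by the ATP baseline, after subtracting leak.** Keep only sites that significantly exceed the parent. This is the deciding step, since a wash-resistant threefold gain does not even demonstrate labeling. Good candidates may gain ten- to twentyfold, though that is no cutoff.
4. **Also divide post-MTSET current by the final PKA current.** This fraction guards against gains inflated by tiny baselines.
5. **Test alanine substitutions transiently before committing to a line.** The attached group may have disturbed neighboring residues, so a response alone does not establish that the native side chain is inhibitory.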